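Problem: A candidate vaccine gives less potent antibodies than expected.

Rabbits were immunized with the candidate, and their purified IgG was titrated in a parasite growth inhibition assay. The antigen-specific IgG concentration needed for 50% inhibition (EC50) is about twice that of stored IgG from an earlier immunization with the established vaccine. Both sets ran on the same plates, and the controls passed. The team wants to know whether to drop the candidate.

Possible cause: The animals came from different cohorts. An identical regimen can give EC50s two- to threefold apart in separate cohorts, even after normalizing to specific IgG. Shared plates cannot remove a difference already present in the antibodies.

Remedy: Treat the result as exploratory and immunize a fresh comparator.

1. Randomize one batch of rabbits among the candidate, the established vaccine on its original regimen, and negative controls. Use one facility, one period and equal intervals from final dose to bleed.
2. Quantify all samples against the same tag-free antigen, balance groups across plates, and fit one EC50 per animal.
3. Report the geometric mean EC50 ratio and its confidence interval from the concurrent groups only.
4. Run the stored samples as a separate group. A change from their original values suggests drift or storage damage. If they are unchanged but differ from the fresh comparator, suspect a cohort or vaccine-lot effect.

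Caution: Evidence for such shifts is limited, and their cause is unknown. Matching breed and schedule is not a proven fix.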